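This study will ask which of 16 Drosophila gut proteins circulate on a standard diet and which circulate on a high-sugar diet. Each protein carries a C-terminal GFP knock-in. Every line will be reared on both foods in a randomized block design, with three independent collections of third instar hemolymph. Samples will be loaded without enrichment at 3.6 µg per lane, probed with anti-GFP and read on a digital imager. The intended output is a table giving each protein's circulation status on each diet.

Rationale. Scoring each lane as present or absent would overstate what the blot can show. At this load, it fails to detect about half or more of known circulating proteins, although that figure is approximate. Replication cannot expose a protein that is missed every time. Blanks will therefore be interpreted against a measured miss rate.

Reference proteins. Several known circulating proteins with the same C-terminal knock-in tag will be included on both diets. They will be run beside an untagged line at 3.6 µg and 15 µg. The heavier load is exploratory, since its ability to recover bands has yet to be shown. One positive control on each membrane will confirm that the blot worked.

Scoring. Detection will require a band of the expected size, distinguishable from the untagged background. For each diet and load, the miss rate will be the number of undetected reference proteins divided by the number tested.

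Comparison. Candidate and reference detection rates will be compared within the same diet and load. If both are similarly low, we will report that assay misses could explain the blanks, without counting any blank candidate as validated. Transcript levels will not be used to explain blanks, because they can fail to predict which proteins give bands.

Follow-up. Reference samples still blank at 15 µg will undergo GFP immunoprecipitation. As its usefulness for these samples is uncertain, we will extend it to candidates only if it recovers missing references.

Decision rule. Where nearly all references appear at one load, that load will be used, and blanks will be reported as evidence against circulation on that diet. Where many remain missing, blanks will be entered as inconclusive, and a second assay will be required before any protein is excluded or described as circulating on only one diet.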